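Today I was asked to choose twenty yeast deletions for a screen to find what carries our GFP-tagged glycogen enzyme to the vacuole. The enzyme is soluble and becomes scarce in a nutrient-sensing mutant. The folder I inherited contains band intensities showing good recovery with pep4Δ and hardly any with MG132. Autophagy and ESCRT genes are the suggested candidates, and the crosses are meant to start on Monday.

This screen assumes a delivery step that nobody has seen. Removing Pep4 could restore the enzyme by changing nutrient signaling, although that mechanism is unproven. Before choosing genes, I will check whether the recovered GFP lies within CMAC-stained vacuoles. I will also look for luminal fluorescence and Pep4-dependent free GFP, near 27 kDa, in the original mutant. Comparing mobility before and after phosphatase treatment will test whether rescue reduces phosphorylation. Vacuolar accumulation with GFP release would justify the crosses. Cytoplasmic recovery would put them on hold, because there may be no carrier to find.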